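Anyone genotyping single nuclei from amplified transcripts might assume that plenty of reads and a valid cell barcode make a mutant call safe. Yet such calls can far exceed what bulk DNA predicts, possibly because amplification and barcode errors create spurious molecules. Stricter calls are needed to decide which cell types carry the variant. The general point is that a well-supported observation can still be an artefact.

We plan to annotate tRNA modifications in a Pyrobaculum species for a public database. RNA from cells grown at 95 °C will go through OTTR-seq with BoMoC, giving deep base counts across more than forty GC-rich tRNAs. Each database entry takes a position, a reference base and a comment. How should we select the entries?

We too would be declaring exceptions among a mass of normal observations, where a little error goes a long way. The cases share a pattern, though not necessarily a mechanism.

- Normal nuclei correspond to unmodified positions.
- Apparent mutant molecules correspond to background misincorporations.
- Reassuring read support corresponds to a small p-value at deep coverage.
- Mutants in implausible lineages correspond to scattered calls where modification is unlikely.

We should thus expect permissive calling to deposit modifications that don't exist. The genotypers tighten their calls using a second kind of sequencing. Our remedy rests instead on a fact about this protocol: apparently unmodified G and C often exceed 5% misincorporation, and can be significant even against their own base's background.

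Use two rate cutoffs, **above 10% for G/C and above 5% for A/U**. A high-confidence entry must clear its cutoff and reach adjusted p < 0.05 against the 75th percentile of that base's rates. Keep significant sites that fall short in a separate set, with the comment "moderate-confidence candidate".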